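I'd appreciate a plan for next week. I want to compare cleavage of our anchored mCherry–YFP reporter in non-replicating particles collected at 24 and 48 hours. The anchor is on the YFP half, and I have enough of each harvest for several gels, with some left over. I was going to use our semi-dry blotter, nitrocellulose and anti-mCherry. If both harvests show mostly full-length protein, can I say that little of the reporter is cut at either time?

You would need more than that blot. For this kind of reporter in particle lysates, anti-mCherry puts the cleaved fraction several times lower than anti-GFP does, so a dominant full-length band can accompany substantial cutting. The likely explanation is that free mCherry is under-detected.

Set aside some intact particles from each harvest before you lyse the rest. On the first day, load both lysates twice and probe one pair with anti-mCherry and the other with anti-GFP to see the YFP half. Keep exposures below saturation and calculate P/(P + U) for every lane, with P as the product and U as the uncut fusion.

On the second day, permeabilize the reserved particles and image the loss of mCherry. The anchor holds uncut molecules in place, giving you a readout without transfer, and this readout sits closer to the anti-GFP estimate. Treat both as estimates, since neither is a calibrated true value.

Let the mCherry ratios show any broad change from 24 to 48 hours, and base your statement about the extent of cutting on anti-GFP and release.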